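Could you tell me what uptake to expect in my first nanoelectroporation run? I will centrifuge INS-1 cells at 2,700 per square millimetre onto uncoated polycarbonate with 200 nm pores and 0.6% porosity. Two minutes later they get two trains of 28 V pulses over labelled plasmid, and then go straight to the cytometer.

Your plan relies on a brief push to make a tight junction. A cell can rest on a material without sticking to it, and transfer through the openings beneath it then probably suffers from leaks around the edges.

The centrifuge will put your cells over the pores, but they adhere poorly to that plastic. Expect few positives, which might tempt you to raise a reasonable voltage.

The surface matters despite the spin. Bare polycarbonate delivers very little to INS-1 cells on this schedule, and neither PVP nor, on slimmer evidence, fibronectin fixes it. Alumina increases uptake dramatically, probably through faster adhesion and sealing. Coat your membranes with about 12 nm by atomic layer deposition at 90 °C, and keep your pulses and timing. Run an uncoated membrane alongside to measure the gain, and if uptake is poor, look for clumping before you touch the voltage.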